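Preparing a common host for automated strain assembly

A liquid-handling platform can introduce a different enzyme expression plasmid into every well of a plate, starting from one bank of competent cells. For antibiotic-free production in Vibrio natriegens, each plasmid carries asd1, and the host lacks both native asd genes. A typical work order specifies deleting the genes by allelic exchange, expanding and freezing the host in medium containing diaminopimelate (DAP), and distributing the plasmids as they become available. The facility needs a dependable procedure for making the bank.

Between the second deletion and plasmid delivery, this host would have no asd gene at all. E. coli survives that interval on DAP, but V. natriegens apparently does not, perhaps for lack of efficient import. Expect the final allelic exchange to yield revertants instead of mutants.

Bridge the interval with a curable helper that expresses asd1 constitutively.

1. Choose a helper compatible with both the editing and production plasmids, and omit the deletion arms from it.
2. Establish it while a chromosomal asd gene is still intact.
3. Complete the deletions on normal salt-supplemented medium, maintaining helper selection.
4. Verify both loci by sequencing PCR products primed outside the arms, and bank the cells with the helper inside.
5. Deliver each production plasmid using a temporary marker, and only afterwards cure the helper.
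6. Remove antibiotics and measure retention over the intended production period.

The case against DAP feeding is indirect and confined to one strain background. A facility that requires a plasmid-free bank should first silence a tightly controlled asd copy in the mutant and demonstrate DAP-dependent growth in medium containing lysine, threonine and methionine.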